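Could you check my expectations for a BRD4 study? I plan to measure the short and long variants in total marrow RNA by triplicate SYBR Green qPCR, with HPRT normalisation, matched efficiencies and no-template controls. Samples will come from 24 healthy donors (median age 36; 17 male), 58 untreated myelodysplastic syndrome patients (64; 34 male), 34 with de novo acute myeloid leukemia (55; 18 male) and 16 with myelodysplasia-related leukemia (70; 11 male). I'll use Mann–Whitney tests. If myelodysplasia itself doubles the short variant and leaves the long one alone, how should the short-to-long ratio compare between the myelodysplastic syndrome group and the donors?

Let's write the ratio out: short over HPRT, divided by long over HPRT. Within each sample HPRT cancels, so any effect of disease, age or sex on the reference gene disappears. With matched efficiencies near 100%, doubling the short variant brings its Ct forward one cycle while the long variant stays put.

Now we should look at who is being compared. The donors are 28 years younger at the median, and ageing can alter marrow expression and splicing. But anything that moves both variants together also cancels. To erase our effect, age would have to halve the short variant specifically relative to the long one, and to mimic it, age would have to double that ratio. A modest shift is possible, but nothing here suggests one that large. Sex is less concerning still: the groups are 71% and 59% male, so even a twofold sex difference would move their geometric means apart by only about 9%.

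We are also measuring total marrow, where myelodysplasia changes the mixture of cells. If lineages differ in variant usage, that could contribute to the ratio. It would limit a claim about regulation within individual cells, but we are predicting the marrow-level measurement and have already assumed that the disease doubles the short variant. It gives us no particular reason to expect the effect to be cancelled.

So we should expect the short-to-long ratio to be about twice as high in the myelodysplastic syndrome group as in the donors, with short Ct minus long Ct about one cycle lower. Individual values may overlap, but with 58 patients and 24 donors, a Mann–Whitney test on the per-person ratios should detect that shift given ordinary scatter. Plotting ratio against age within each group is a useful supporting check, and the expectation stands.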